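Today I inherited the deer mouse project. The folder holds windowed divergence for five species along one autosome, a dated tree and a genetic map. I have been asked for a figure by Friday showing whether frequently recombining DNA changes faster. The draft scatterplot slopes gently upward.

I should see where those high points sit. If they are at the tips, dropping them could turn the relationship negative, although my instinct says it would merely flatten. In that case I need two panels of divergence–recombination covariance against split time, one using everything and one using the central half.

If central values sink further below zero with age, recombining windows there substitute more slowly. I would tentatively credit purifying selection, hidden by fast tips. Other labs' findings vary, so I will move the cutoff and try more autosomes.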